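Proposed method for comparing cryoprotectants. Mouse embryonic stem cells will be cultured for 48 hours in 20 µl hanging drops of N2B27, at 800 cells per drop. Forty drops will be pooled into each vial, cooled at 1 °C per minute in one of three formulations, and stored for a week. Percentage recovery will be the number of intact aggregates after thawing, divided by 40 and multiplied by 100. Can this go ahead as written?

Reviewer's comments. The numerator counts aggregates, while the denominator counts the places where they were grown. Such a ratio is a recovery only if each place supplies exactly one, and a habit of self-assembly seen under one set of conditions may not survive a change of medium or vessel.

Here 40 is likely to be too low, plausibly severalfold. If each drop supplied three aggregates, a formulation that destroyed two thirds of them would appear perfect.

At about 800–1,000 cells, mouse embryonic stem cells in N2B27 drops typically form multiple aggregates of varying size. They form one in drops with serum and LIF, and one in N2B27 in round-bottomed wells, but neither predicts this preparation. The cause is unidentified and the evidence is qualitative, so there is no standard correction factor. Please amend the method as follows.

1. Image about ten undisturbed drops shortly before harvest, and multiply their mean aggregate count by 40.
2. Use those images to set a debris threshold that retains small aggregates.
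3. Count each pool before freezing, and look for loss, fusion or an excessive threshold if it falls far below the prediction.
4. Use that pool's count as the denominator, and report the full size distribution before and after freezing.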